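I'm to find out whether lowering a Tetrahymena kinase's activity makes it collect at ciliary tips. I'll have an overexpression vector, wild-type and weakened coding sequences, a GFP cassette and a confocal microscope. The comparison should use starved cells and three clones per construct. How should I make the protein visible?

Any fusion puts two alterations in one molecule, and an addition tolerated by a healthy protein may change a compromised one. In yeast, an uninduced degradation tag can kill cells relying on a weakened kinase, probably by reducing its activity further.

My combination could create something instead. GFP's weak self-association could trap the mutant where it concentrates, and I'd blame faulty transport.

So a tag can generate a mutant-only pattern despite a matched wild type and replicate clones. I'll build both alleles with GFP and also with unrelated, monomeric mCherry, using the same promoter, linker and position. After checking wild-type activity and similar expression, I'll compare tip-to-shaft ratios. I'll interpret only differences present under both tags, and settle disagreement by antibody staining of the untagged mutant.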